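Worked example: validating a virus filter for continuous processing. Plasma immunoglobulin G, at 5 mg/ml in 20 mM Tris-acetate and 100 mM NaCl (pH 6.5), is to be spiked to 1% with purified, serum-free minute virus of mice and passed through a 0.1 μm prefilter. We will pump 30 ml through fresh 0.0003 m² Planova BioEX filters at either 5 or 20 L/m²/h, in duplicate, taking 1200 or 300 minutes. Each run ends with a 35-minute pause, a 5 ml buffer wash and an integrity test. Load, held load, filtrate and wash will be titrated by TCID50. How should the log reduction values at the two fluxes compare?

Both runs deliver 100 L/m², so protein and virus loads are matched. Low flux and pauses can let trapped parvovirus diffuse onward through some membranes. However, BioEX retains this roughly 25 nm virus by size throughout a thick hollow-fibre wall and tolerates such conditions well, and this dilute, clean feed should cause little fouling. The separately titrated wash will reveal any release after the pause. The virus should also remain infectious over 20 hours, which the held load verifies.

Both fluxes should therefore give similarly high log reductions, roughly 4 or more. If no virus is detected downstream, both values will be lower limits set by load titre and assay volume.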